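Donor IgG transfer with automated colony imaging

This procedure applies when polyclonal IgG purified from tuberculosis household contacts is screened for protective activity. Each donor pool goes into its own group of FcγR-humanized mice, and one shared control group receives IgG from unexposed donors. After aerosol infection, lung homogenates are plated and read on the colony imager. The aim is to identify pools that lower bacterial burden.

1. Schedule necropsy for about day 21. The two-week date used for ordinary C57BL/6 mice transfers poorly, because humanized animals can have low lung counts then without treatment, reaching similar levels by week four. A low shared control squeezes every donor comparison, however accurately the imager counts.

2. Inject on the day before infection and again on day 10, so that exposure lasts through the third week. Establish the polyclonal dose separately, since an amount suited to a monoclonal may be too little.

3. Save serum at baseline and necropsy for anti-human IgG titers. These generally take four to five weeks to rise, so they give little reason to finish sooner.

4. Inspect the shared control before ranking donors. Subtract the hoped-for reduction from its mean log10 count, and confirm that the answer remains above the detection limit.

5. When animals are available, plate untreated mice of both strains from one aerosol run at weeks two, three and four. The timing rests on limited evidence, and our colony may behave differently.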